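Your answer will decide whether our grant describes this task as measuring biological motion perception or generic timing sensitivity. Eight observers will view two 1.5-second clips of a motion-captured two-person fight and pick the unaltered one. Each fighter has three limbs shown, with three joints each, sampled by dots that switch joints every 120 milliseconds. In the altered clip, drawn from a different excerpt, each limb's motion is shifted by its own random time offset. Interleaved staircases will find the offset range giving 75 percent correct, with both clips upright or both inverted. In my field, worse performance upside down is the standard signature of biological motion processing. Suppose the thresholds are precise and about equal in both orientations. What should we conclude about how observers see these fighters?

Equal thresholds would tempt me to say generic timing sensitivity, but does that follow? The inversion test belongs to tasks such as recognizing a walker, judging its direction or finding it in noise. There, observers benefit from recovering limbs from dots and from familiar movement under gravity, both of which inversion can disturb. A threshold will only reveal that cost if the disturbed process is what limits performance.

What limits it here? Each limb receives a single offset, so its three joints stay in step with one another. Both clips therefore contain natural limbs with natural accelerations. What differs is coordination among limbs, within and between fighters. Inversion could make the limbs harder to see in both clips while leaving them clear enough to compare. If the threshold is set mainly by how loosely limbs are coordinated in real fighting, it would barely move. Observers could thus see bodies fighting, see them better upright, and still give equal thresholds.

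Could they instead be using simple timing? Different excerpts prevent direct matching of the clips, and switching dots every 120 milliseconds hinders tracking single trajectories. Yet limbs often accelerate together around a blow, and offsets smear those shared bursts. That cue survives inversion and needs no knowledge of bodies. Two quite different accounts therefore predict the same result.

Might eight observers simply be too few? With precise thresholds compared within observers, a large cost should show, and staircases converging at 75 percent avoid an accuracy ceiling. More observers would not separate the accounts.

I would conclude only that sensitivity to timing between limbs does not depend on orientation in this task. I am fairly sure that calling it generic timing risks dismissing real body perception, though equality cannot establish body perception either. The grant should describe sensitivity to interlimb coordination and propose one added condition, desynchronizing joints within each limb in both orientations, to test whether the inversion cost lies at the level this manipulation leaves intact.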